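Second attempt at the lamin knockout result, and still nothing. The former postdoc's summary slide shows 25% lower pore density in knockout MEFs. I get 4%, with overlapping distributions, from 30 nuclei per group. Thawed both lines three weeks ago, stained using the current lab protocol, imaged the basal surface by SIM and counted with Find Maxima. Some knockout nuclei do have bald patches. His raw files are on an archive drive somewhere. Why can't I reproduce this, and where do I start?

Start by finding his raw files. My best bet is that you measured different things: lamin loss redistributes pores, so density depends heavily on whether the bald patches are included. Run his images through your analysis, blind to genotype, and the result should point to one of three causes.

- If his images also give about 4%, the difference is in the analysis. Check his regions and threshold, then recount both sets over the whole basal surface, reporting bald area separately. Check Find Maxima against hand counts, since it merges crowded pores.
- If they give 25% and his knockout nuclei are mostly misshapen, suspect selection. Compare them with your worst nuclei, and choose future fields using DAPI alone.
- If they give 25% in comparable nuclei, suspect the cells or staining. MEF lines drift, so thaw the earliest vials, match confluence, and run his protocol beside the current one, particularly if the antibody has changed.

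Meanwhile, confirm both lines with a lamin western and ask him how many experiments went into the slide. If the files never surface, do three independent early-passage experiments with about 30 nuclei per group and trust that result. One summary slide is weaker evidence than your two attempts, and the real phenotype may be uneven pore distribution with little change in average density.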